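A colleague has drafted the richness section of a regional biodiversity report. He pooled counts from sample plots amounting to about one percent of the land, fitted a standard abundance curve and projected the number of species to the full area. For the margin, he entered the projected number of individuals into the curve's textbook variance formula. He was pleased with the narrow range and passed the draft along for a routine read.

The projection may stand, but the margin needs replacing. He has evaluated Fisher's logseries count variance at regional size, where it is almost exactly α ln 2, with α the diversity parameter. For a given α, he would get that answer whether he had surveyed one percent or everything. He can confirm this by comparing his standard error with √(0.69α). The proper value is roughly three to five times higher, so his nominal 95% range would probably miss more often than not.

The revision should use observed species s, observed individuals n, plot area a and regional area A. After obtaining α from s = α ln(1 + n/α), he should calculate ω = aα/n, S = α ln(1 + A/ω), U = S − s, x = a/(a + ω) and X = A/(A + ω). The corrected interval is:

S ± 1.96√[U + (U/α − X + x)² × α/(s/α − x)].

The draft should also show a goodness-of-fit test and acknowledge that even this wider interval excludes error from choosing the wrong abundance model.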